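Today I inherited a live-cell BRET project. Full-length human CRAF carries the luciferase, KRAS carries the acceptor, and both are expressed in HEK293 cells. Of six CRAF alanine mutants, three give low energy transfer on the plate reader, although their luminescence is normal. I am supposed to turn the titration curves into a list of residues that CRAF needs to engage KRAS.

A BRET signal comes from whichever CRAF molecules the cell leaves available to meet KRAS. Phosphorylation at S259 promotes 14-3-3 binding and restrains CRAF. A substitution that raises this phosphorylation could therefore lower my signal with the interface intact, and luminescence would give no warning.

I need every mutant with S259 both intact and changed to alanine. Including wild type and S259A alone, that makes fourteen constructs. I will check the numbering, run them together at matched acceptor-to-donor ratios, and blot parallel wells for phospho-S259 relative to total CRAF. S259A will be the antibody's negative control.

Singles get compared with wild type, and doubles with S259A, because releasing inhibition may raise BRET by itself. If a single has extra phosphorylation and its double recovers to the S259A level, that residue probably acts through regulation and comes off my list. Partial recovery allows both roles. A defect on both backgrounds keeps it as a possible contact, pending checks on folding and tag geometry.

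The evidence for this indirect effect is thin, so only the panel can tell me whether it occurs here.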